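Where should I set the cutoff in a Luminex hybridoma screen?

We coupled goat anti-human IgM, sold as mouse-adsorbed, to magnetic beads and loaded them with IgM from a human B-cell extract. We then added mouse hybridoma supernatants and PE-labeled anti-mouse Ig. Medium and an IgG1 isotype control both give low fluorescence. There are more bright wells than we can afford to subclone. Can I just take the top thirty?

Ranking by brightness could fill your list with clones whose only qualification is that they secrete IgM. The goat antibody on your beads may hold mouse IgM directly, probably because adsorption on mostly IgG material spares antibodies to shared μ epitopes. Your PE reagent reports that IgM, and neither control tests for it.

Rescreen with an IgM-blind reporter, such as fluorescent protein G. For this you must couple new beads with F(ab')2 anti-human IgM, or protein G will label the goat IgG itself. Fcγ-specific anti-mouse PE is another option. With either, unrelated mouse IgM should give background, and a known mouse IgG against human IgM should remain bright.

Keep your original readings, since protein G can overlook weak IgG binders, and isotype the positives. Favor IgG wells that lose their signal when you omit the extract, then verify them on purified IgM and on cells with and without IgM. Judge IgM clones on beads coupled directly to antigen.

This problem is thinly documented and depends on the antiserum. Check yours by putting unrelated mouse IgM on unloaded capture beads with your current reporter.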